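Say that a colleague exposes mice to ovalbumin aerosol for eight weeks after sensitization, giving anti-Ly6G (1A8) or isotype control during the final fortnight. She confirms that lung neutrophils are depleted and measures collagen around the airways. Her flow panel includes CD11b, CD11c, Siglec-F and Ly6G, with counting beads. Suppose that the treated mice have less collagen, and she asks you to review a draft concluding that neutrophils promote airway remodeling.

The draft needs an eosinophil count. In some inflamed lungs 1A8 lowers these cells too, though this isn't established for allergen exposure. She should reanalyze both groups for absolute numbers of CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, omitting any Ly6G gate, which would discard eosinophils carrying it. Preserved counts make her conclusion reasonable. If counts fall, she should add anti-CCR3 with its own isotype, verifying that it spares neutrophils and removes eosinophils at least as well as 1A8. She can then credit neutrophils if only 1A8 reduces collagen.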